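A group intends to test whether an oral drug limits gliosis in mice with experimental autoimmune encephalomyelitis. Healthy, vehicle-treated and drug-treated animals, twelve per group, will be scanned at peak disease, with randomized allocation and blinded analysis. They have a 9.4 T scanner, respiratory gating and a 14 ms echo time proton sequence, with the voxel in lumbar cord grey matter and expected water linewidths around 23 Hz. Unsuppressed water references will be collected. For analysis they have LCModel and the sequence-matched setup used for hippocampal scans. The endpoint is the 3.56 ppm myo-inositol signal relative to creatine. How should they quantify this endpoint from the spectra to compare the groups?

The hippocampal setup matches your sequence, so its simulated metabolite patterns should transfer. What may not transfer is its assumption about which metabolites matter. Spinal grey matter is rich in glycine, a major inhibitory transmitter there, and glycine's only observable peak is a singlet at about 3.55 ppm. At 9.4 T, it lies roughly 4 Hz from your nominal myo-inositol position, well inside a 23 Hz linewidth.

Omitting or constraining glycine may do little harm in hippocampus, but in cord the fit could assign much of it to myo-inositol and still look good. Nor can you assume a constant offset, since disease may disturb glycinergic neurons and the drug may protect them. Falling glycine could conceal rising myo-inositol, or a change in glycine could pass for an effect on gliosis. Randomization, blinding and gating deal with allocation, judgment and motion, but cannot separate overlapping signals.

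The short echo time helps, because it preserves myo-inositol's other resonances near 3.27, 3.61 and 4.05 ppm, which glycine lacks. Fitting that whole pattern may distinguish them, although broad lines and the low signal from a small voxel make success uncertain.

Creatine may also vary with disease, as the cellular makeup of the voxel changes. Your water references can help reveal that, bearing in mind that oedema alters water too.

I would fit the full spectrum with myo-inositol and glycine as separate, freely varying basis components. Before unblinding, test that fit on simulated spectra at your measured linewidth and noise, varying the two independently. If myo-inositol is recovered with errors well below the effect you care about, compare myo-inositol over total creatine. If the two trade off, compare their sum over total creatine, label it as myo-inositol plus glycine, and do not claim reduced gliosis from that measure alone. In either case, report the water-referenced values alongside, and if creatine differs between groups, attribute a ratio change to the numerator only when its water-referenced value agrees.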